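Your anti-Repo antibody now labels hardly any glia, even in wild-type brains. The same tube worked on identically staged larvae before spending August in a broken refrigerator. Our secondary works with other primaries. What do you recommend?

I'd replace the antibody. A warm month has most likely ruined it through denaturation or microbial growth, given that it worked before and your secondary is fine.

If it's the mouse monoclonal 8D12, you can order it from DSHB. Start the supernatant at about 1:20, overnight at 4°C, after a 20-minute fix in 4% formaldehyde. Stain wild-type brains with the old and new tubes side by side. Should both fail, make fresh fixative and check that the secondary recognizes this antibody's isotype.

While you wait, five times your usual concentration may recover some signal, but don't trust it for glial counts, and discard the tube if it's cloudy. Keep a small working portion of the replacement at 4°C and freeze the rest in single-use aliquots of at least 20 µl.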